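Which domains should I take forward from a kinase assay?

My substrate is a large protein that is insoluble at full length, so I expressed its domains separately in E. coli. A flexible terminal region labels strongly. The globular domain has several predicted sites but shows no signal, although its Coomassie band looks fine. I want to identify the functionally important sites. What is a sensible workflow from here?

Keep the globular domain in play. A fragment that folds poorly in bacteria can give no signal even though a shorter piece of it is an efficient substrate. Following only the brightest band favors flexible, soluble regions, whatever their importance. There is little evidence on how often sites are missed this way, so check your own protein.

1. Mark all predicted sites and their conservation, including those inside the fold.
2. Design fragments around the clusters. For each cluster in or beside the domain, make a longer fragment and a nested one of about 120 residues. This is the step that matters most. Cut into the domain if needed, preferably in loops, and leave flanking residues around each site.
3. Record each construct's solubility. A good Coomassie band does not establish folding.
4. Assay with any activator the kinase needs, and include kinase-dead, tag-only, and no-substrate controls.
5. Subtract background and divide the signal by moles of substrate. Advance a region if any fragment covering it shows reproducible, kinase-dependent labeling.
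6. Shorten or shift negative fragments that contain predicted sites. Labeling by a different kinase does not validate a negative. Drop a region provisionally only after short, soluble versions fail too.
7. Take conserved sites from every positive region into mutagenesis. Your bright terminus is no reason to rank the domain's sites lower.
8. Confirm each site by alanine substitution or mass spectrometry. Seek evidence in native protein as well, because truncation can uncover normally buried residues.
9. Test alanine and glutamate versions for rescue of a null mutant. If both fail, the protein may need phosphorylation cycling, or the substitutions may have damaged its structure.

Short pieces can mislead if your kinase requires a distant docking site. They also become less necessary if you eventually obtain folded, active full-length protein.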